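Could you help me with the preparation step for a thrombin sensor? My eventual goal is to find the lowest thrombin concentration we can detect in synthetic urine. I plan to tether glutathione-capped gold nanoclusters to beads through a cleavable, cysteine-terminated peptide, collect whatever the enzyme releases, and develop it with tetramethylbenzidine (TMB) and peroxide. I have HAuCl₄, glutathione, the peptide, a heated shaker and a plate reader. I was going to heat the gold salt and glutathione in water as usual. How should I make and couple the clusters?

Make one change before you heat anything: bring the mixture to pH 10 with NaOH. Left alone, it sits near pH 2 and gives clusters that oxidise TMB roughly 30 times more slowly. Their mass and ligand content are similar, so routine characterisation would pass them, and you might blame a poor detection limit on your peptide. Why base helps has not been established, but the advantage holds in synthetic urine.

1. For each millilitre, combine 100 µL of 20 mM HAuCl₄, 736 µL of water, 150 µL of 20 mM glutathione and 14 µL of 1 M NaOH.

2. Shake at 500 rpm and 70 °C for 24 hours.

3. Add 25 µL of your peptide at 20 mM to 1 mL of the crude clusters. Heat under the same conditions for another 12 hours. This is one workable way to attach it.

4. Exchange the product into Dulbecco's phosphate-buffered saline three times, using 10 kDa filters at 5,000 × g for 15 minutes each time. Pass it through a 0.22 µm filter.

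5. Load the conjugate onto your beads and wash away unbound clusters. Incubate with a thrombin dilution series in synthetic urine, including replicate blanks without enzyme.

6. Collect the released material and develop it with TMB at pH 3 with 1 M H₂O₂, reading at 652 nm. Acidify only after cleavage is finished. The colour step needs acid because the clusters lose activity at neutral pH however they were grown.

Don't budget for a 30-fold improvement in the finished sensor. For thrombin, the signal gain can be nearer sixfold, and the attachment route may contribute to that. Your detection limit also depends on the scatter of your blanks. Build the sensor from pH 10 clusters, and calculate the limit from its own calibration curve.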